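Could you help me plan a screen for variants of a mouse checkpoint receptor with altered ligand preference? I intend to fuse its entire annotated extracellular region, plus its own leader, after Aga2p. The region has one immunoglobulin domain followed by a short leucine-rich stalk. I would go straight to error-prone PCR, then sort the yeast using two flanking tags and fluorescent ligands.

Test the parent's ends before making a library. In human CD19 fused after Aga2p, the native signal peptide and a hydrophobic membrane-proximal stretch sharply reduce both tag signals and almost eliminate conformational antibody binding. Your leader and stalk may carry a similar cost, and a library would inherit it. Build versions with both, either and neither, preserving structural cysteines and the ligand site. An exon junction is one cut point to try. Measure both tags and conformational antibody binding in three independent inductions, then mutagenize the version that binds and displays best.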